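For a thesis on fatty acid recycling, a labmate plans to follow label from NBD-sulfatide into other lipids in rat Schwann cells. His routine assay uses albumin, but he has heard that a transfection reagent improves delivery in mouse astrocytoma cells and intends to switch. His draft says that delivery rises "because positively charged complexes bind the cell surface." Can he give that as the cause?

No, he can offer it only as a candidate. What he can assert is that FuGENE HD gives arylsulfatase A-deficient mouse astrocytoma cells three to four times the associated label that albumin gives. Lipofectamine 2000, TurboFect and ExGen 500 are cationic yet deliver less than FuGENE HD, so a positive charge does not guarantee the same result. A fair sentence would be: "The increase in astrocytoma cells may reflect surface binding of cationic complexes or, alternatively, hydrophobic dispersal of the lipid."

Whether Schwann cells benefit is a question for a pilot run. Beside his albumin dishes, he should load others with 5 nmol NBD-sulfatide in 1.5 µL methanol plus 1.5 µL FuGENE HD per 35 mm dish. After 6 hours, a wash and an 18-hour chase, he should assess viability and products, using an enzyme-deficient control. He needs medium as well as cells, given how strongly human fibroblast products appear there.

He should reword the sentence now, and switch carriers only if enzyme-dependent products increase while the cells stay healthy.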